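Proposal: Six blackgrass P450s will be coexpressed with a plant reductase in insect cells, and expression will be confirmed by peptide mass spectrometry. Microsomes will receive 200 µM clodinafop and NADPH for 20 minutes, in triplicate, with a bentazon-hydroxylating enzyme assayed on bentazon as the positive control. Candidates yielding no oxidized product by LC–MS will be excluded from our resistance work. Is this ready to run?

Review: The exclusions rest on one kind of assay, shown to work with a different compound. Conditions that reveal one reaction can leave another below detection, and proving that the protein is present does nothing to close that gap.

Here the bentazon control would establish that the microsomal system functions, but not that it can reveal clodinafop oxidation. In yeast, some wheat CYP81s give nothing from clodinafop or pinoxaden as microsomes, yet form a little product in day-long cultures. Longer exposure is an untested explanation. Insect cells may differ, but you risk excluding a real contributor to resistance. Simply switching formats is no general cure, since nicosulfuron can fail in intact yeast and is best started in microsomes.

Please amend the plan first. Add an enzyme known to oxidize clodinafop, if one is available, and run it in both microsomes and intact cells, which should show which format detects the reaction in your host. Until microsomes are validated this way, follow each negative by feeding clodinafop to expressing cultures for 24 hours, comparing their supernatants by LC–MS with those of cells lacking the P450. Do this before excluding any candidate, including those with confirmed expression.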